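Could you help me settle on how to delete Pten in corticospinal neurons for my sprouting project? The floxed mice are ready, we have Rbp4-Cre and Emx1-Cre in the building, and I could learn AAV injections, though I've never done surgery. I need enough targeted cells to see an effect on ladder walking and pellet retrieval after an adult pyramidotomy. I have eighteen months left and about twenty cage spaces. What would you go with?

I would inject AAV-Cre into one sensorimotor cortex of homozygous floxed pups at P0 to P3. Neonatal deletion has published precedent for sprouting after adult pyramidotomy, covers much of the cortex, and needs no further crosses.

Either driver would cost two generations, about six months, and many of your cages. Emx1-Cre deletes throughout the embryonic cortex and hippocampus, risking severe overgrowth, seizures and early death. Rbp4-Cre is the better fallback if injections fail, but it is developmental, bilateral and includes other layer 5 neurons. It also recombines in liver, and with activated MEK1 it produces mice with enlarged livers that can die under mild food restriction. Pten may differ, so check liver recombination and liver-to-body weight first. If livers are enlarged, involve your vet and pilot a 2 to 4 hour fast before 5-minute reaching sessions in place of chronic restriction, treating controls identically.

Start with AAV1-hSyn-Cre at around 10^12 genome copies per mL, giving 300 to 500 nL at each of three or four sites, with AAV-GFP in littermates. Pilot one or two litters and check PTEN loss and phospho-S6 in retrogradely labeled corticospinal neurons. Cut the pyramid opposite the injected cortex at about eight weeks, so the deleted tract is the spared one. The impaired paw will be on the injected side, so train that paw beforehand.

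If your claim concerns treatment in adults, inject adult cortex instead, allowing at least four weeks and expecting slower growth. Cervical AAVretro-Cre gives broad corticospinal coverage, but also deletes in brainstem pathways, which muddies behavioral results.

The pyramidotomy is the harder operation, so get approval and a trainer now, or recruit a collaborator to do it. Allow four months for training and pilots, nine for two staggered cohorts, and five for histology and slippage. About five breeding cages leaves fifteen for experiments. Plan provisionally on 12 to 15 mice per group plus 20% for losses, test weekly for six to eight weeks, and inject BDA two weeks before perfusion. Confirm lesions by PKC gamma loss in the cervical dorsal column.

Make midline-crossing axons, normalized to labeled axons in the medulla, your primary outcome. Pten deletion alone produces sprouting more reliably than functional recovery, even with good coverage, and preinjury baselines will show whether the deletion itself alters performance.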